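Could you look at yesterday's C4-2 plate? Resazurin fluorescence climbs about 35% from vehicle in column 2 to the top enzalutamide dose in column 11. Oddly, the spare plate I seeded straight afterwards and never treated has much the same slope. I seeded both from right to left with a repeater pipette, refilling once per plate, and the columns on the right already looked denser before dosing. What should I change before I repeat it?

Change the seeding first. The same slope on the untreated plate, with denser right-hand columns before dosing, points to cells settling in the repeater. Held tip down, it delivers the richest suspension first.

Make a single-cell suspension, remix before every fill and load only enough for a column or two, dispensing promptly and discarding the first shot. A multichannel from a frequently mixed reservoir also works. Leave plates level at room temperature for 20 minutes before incubating.

Check with an untreated plate, aiming for column means within about 10% and no trend. If a slope remains, seed left to right and see whether it reverses.

For the repeat, scatter the doses and put vehicle on both sides. Check cell number by DNA content or nuclear counts too, since enzalutamide can raise resazurin signal per cell, at least in stripped serum. I wouldn't estimate an enzalutamide effect from yesterday's plate, because dose and density are confounded.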